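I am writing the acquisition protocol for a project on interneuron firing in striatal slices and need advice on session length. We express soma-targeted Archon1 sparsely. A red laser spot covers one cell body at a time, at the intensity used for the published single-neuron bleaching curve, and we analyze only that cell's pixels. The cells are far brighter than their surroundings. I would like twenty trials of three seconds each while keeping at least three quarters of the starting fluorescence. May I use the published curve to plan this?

Yes, that curve is a reasonable basis for your plan. Archon1's published stability becomes misleading when a lamp or LED excites it weakly and the signal is averaged over a patch of tissue. Background then makes up more of the light, and the recording can fade far faster than the curve suggests. You are measuring individual bright cells under a red laser at the matching intensity, which is the kind of recording the curve describes.

Twenty trials of three seconds give 60 seconds of exposure, provided that you shutter the laser between trials. Read the remaining fraction at 60 seconds from the curve. If it is comfortably above 0.75, keep your protocol. Otherwise, find the time at which it reaches 0.75, divide by three seconds and round down to get the number of trials, leaving some margin for differences between cells.

Include focusing time under the laser in that budget. Then use your normal local background subtraction and slow detrending before detecting spikes, and keep an eye on resting brightness as you would in any session.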